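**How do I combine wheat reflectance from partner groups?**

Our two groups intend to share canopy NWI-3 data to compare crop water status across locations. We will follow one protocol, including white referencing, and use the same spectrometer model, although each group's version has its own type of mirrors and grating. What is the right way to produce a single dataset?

**Best answer:** The differing mirrors and gratings matter. Such configurations of one model give offset wheat NWI-3, as reported in passing, which can masquerade as a location effect. Don't rely on white referencing to cancel it.

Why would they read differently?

The cause is unsettled. It could be optical efficiency at 970 nm, or unit differences in wavelength calibration, dark correction or viewing position.

Either way, measure the same wet and dry plots simultaneously with both and inspect the differences. Correct any systematic offset that matters, and verify on fresh plots before pooling. Without paired readings, keep comparisons within each setup.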